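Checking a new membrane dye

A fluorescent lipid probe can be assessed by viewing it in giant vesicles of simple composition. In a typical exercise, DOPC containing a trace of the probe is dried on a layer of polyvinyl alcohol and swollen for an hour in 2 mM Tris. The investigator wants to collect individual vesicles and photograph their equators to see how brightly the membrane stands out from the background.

The salt present during swelling determines how to collect the vesicles. Near 150 mM NaCl, they grow as crowded, surface-bound hemispheres that tapping detaches in clusters, so a small lipid load and gentle pipetting are needed. Here the medium is 2 mM Tris, and that cause of clustering is absent. The vesicles grow as separate, closed spheres, ready for the customary harvest. Tap the chamber lightly, transfer the suspension with a cut tip to glass treated with beta-casein, and photograph the single vesicles.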